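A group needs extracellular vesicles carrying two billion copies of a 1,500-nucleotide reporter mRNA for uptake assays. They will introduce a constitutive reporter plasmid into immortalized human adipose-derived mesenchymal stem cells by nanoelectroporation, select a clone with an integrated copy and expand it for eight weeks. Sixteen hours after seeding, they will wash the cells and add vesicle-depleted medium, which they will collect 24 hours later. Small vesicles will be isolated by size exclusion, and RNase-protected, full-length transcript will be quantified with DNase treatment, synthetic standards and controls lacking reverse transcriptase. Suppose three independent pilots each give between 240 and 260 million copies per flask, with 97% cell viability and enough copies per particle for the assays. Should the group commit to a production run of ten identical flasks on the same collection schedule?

Ten flasks at the lowest pilot yield would supply 2.4 billion copies, 20% more than required. That margin is useful only if the pilots counted intact transcript in vesicles and if production will behave like the pilots.

A 1,500-nucleotide mRNA may be packaged inefficiently, and much vesicle RNA is fragmented, so a short amplicon could greatly overstate the useful yield. Here, however, the assay measures full-length transcript against synthetic standards. DNase treatment and controls lacking reverse transcriptase address reporter DNA, while RNase removes exposed RNA. Protein complexes can also protect RNA, but size exclusion separates most soluble material, and 97% viability makes a large contribution from dying cells unlikely. The copies per particle are already adequate, so the dose will not require an excessive quantity of vesicles.

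Timing could matter because any burst of vesicle release or loading caused by nanoelectroporation will have ended long before eight weeks of expansion are over. Yet the plan relies on constitutive expression from an integrated copy, and pilots of this procedure measure what the expanded clone releases. Likewise, vesicles discarded in the wash at sixteen hours, taken back up by cells or left on the column are already excluded from the reported yield. A different collection window might give more, but it would need fresh validation to improve on a supply that is sufficient.

Scale introduces little that is new, since identical flasks preserve cell density, medium depth and gas exchange. The average would have to fall to 200 million copies per flask to exhaust the margin, about 17% below the worst pilot, whereas the three independent results lie within 4% of their midpoint. Three pilots cannot exclude a contaminated culture or a handling accident, but even nine flasks at the lowest yield would provide 2.16 billion copies.

The group should commit to the ten flasks on the same schedule, processing them as in the pilots. About 2.5 billion copies is the reasonable expectation, and meeting the target is very likely.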